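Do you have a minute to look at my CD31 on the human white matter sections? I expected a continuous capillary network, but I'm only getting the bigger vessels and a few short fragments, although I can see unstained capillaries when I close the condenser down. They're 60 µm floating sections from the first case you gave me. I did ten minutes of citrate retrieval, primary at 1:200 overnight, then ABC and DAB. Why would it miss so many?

My best bet is insufficient retrieval. CD31 is sensitive to formalin fixation, and ten minutes of citrate is mild for human brain, particularly if it has been stored wet. Larger vessels have enough antigen to show anyway, while thin capillary walls drop below detection. Since you can see the unstained capillaries, this is a staining problem rather than vessel loss. Look up how long that case was fixed, and try Tris-EDTA at pH 9 for 30 minutes at 80 °C, letting the sections cool in the buffer.

The next possibility is penetration, because 60 µm of myelin is a considerable barrier. Focus through a slide you already have at high power. If the fragments sit at the two cut faces and fade as the vessel goes deeper, access is the problem, whereas blank capillaries at the surface point to retrieval. To improve access, take the sections through 50%, 70% and 95% ethanol and back, include 0.3% Triton in the block and antibodies, and give the primary 48 to 72 hours at 4 °C with agitation.

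The primary could also be too dilute, as some CD31 antibodies, including clone JC70A, are commonly used nearer 1:20 to 1:50.

For the next run, use four neighbouring sections: your current method, pH 9 alone, the penetration changes alone, and both together. Add a fifth with both changes at 1:50, a no-primary control and, if available, a briefly fixed case. Keep the DAB time the same throughout. Choose sections with some cortex attached, since its dense capillary bed makes a handy comparison. White matter is sparser, and even a perfect stain will show vessels ending where they leave the section.

If it's still patchy, switch to biotinylated Ulex europaeus lectin I, which goes straight into your ABC step, or to GLUT1. Collagen IV also works well, but it labels empty basement membrane sleeves too, so it can overestimate the number of intact capillaries.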